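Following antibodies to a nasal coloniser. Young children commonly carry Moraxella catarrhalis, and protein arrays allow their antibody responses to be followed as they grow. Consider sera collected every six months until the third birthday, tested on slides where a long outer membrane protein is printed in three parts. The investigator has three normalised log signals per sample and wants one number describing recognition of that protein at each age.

Selecting the strongest signal can conceal development. As an arithmetic illustration, let the parts read 14, 7 and 8 initially, and 14, 10 and 11 later. The maximum is unchanged, although the mean rises by two. The first part, which may be saturated, leads on both occasions, so a stable ranking offers no protection.

To detect this pattern, calculate Pearson correlations across ages for the three pairs of parts in each child, and average over pairs and children. A strongly bound protein should generally correlate better than proteins near background. If it does not, plot each part against age and examine the raw intensities for a ceiling.

When a dominant part stays level while others move, score every sample as (x₁ + x₂ + x₃)/3 on the log scale. The dominant part is retained because its binding may well be real. Compare the result with the maximum and the separate curves, and report regions individually if change remains obscured.

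How widely this pattern occurs is uncertain. Where plots show just one unsaturated responder, the maximum remains appropriate.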